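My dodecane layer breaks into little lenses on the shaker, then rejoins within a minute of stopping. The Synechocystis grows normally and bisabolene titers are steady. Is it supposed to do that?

Yes, that is normal. Shaking pulls the thin dodecane layer apart, and because dodecane does not spread readily on water, it floats as lenses that merge when the motion stops. They still capture bisabolene while separated. With normal growth, steady titers and a layer that rejoins within a minute, you have nothing to change.

When sampling, let the flask stand for a couple of minutes, then tilt it gently and pipette from the deepest part of the clear top layer. If you pick up some culture, a minute or two in a microcentrifuge will give you clean dodecane for the GC vial.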